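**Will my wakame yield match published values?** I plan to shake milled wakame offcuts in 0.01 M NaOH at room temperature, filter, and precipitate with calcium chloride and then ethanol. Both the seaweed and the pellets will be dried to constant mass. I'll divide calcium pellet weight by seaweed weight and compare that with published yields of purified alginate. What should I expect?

**Best answer.** Leftover moisture is the usual worry, but drying to constant mass takes care of it.

I'd look at the step where everything collected by a broad method acquires one specific name. Whatever else the method collects then inflates the figure, especially if the named part is small. Ecologists meet this when they total "plant pathogen" DNA in grass pots. An apparent change in the threat to the grass can come from one fungus that probably lives on the moss beside it.

Your pellet is the broad category, and fucoidan and salts may be filling it. I'd expect its weight to exceed its alginate content, so even agreement with published yields could falsely suggest that your gentle method works.

In sugar kelp, alkali this weak releases little alginate. The calcium pellet can be mostly other material, with more fucose than mannuronic acid, and may overstate yield severalfold, possibly tenfold. Some alginate can also pass into the ethanol fraction. The data are sparse, so for wakame this remains a suspicion.

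To settle it, wash and hydrolyse both precipitates and measure mannuronic acid, guluronic acid and fucose by anion-exchange chromatography. Run a known alginate to correct for losses. Multiply each precipitate's mass by its corrected uronic acid fraction and by 0.907, and compare only those yields with the literature.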